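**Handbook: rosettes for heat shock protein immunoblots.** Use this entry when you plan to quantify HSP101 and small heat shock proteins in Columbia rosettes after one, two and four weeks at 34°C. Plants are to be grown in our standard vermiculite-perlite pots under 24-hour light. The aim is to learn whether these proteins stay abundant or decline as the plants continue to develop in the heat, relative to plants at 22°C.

A rushed time course could present the proteins of stalled rosettes as the profile of growth at 34°C, or wrongly conclude that Columbia cannot grow there.

1. Start seedlings at 17°C for a week. This works, though other starts may do equally well.
2. Run the heat treatment at no less than 80% relative humidity. This step matters most, because potted Columbia needs roughly that level for weeks of growth above about 32°C. The guidance comes from anecdote.
3. If that is costly, first grow a few plants for four weeks at 34°C in normal air, normal air with sub-irrigation, and humid air, recording their temperatures and new leaves. This shows whether a cheaper option suffices. Use the simplest one that maintains growth, or reduce the heat if none does.
4. Keep the 22°C plants near 60% humidity when the hot ones are at 80%, so that the air dries both equally.
5. Log temperature and humidity among the pots, since the display may differ. Harvest for blots only after confirming the conditions and continued leaf production.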